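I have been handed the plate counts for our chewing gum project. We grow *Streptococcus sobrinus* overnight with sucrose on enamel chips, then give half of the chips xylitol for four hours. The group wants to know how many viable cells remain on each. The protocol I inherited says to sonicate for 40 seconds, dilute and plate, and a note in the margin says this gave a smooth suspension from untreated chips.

That note tells me nothing about treated chips. In *S. mutans*, xylitol can toughen an established biofilm within four hours, apparently by inducing a lectin that fastens cells to matrix glucans. Each surviving clump makes one colony, which would look like killing. I don't know whether *S. sobrinus* does this, so I'll test it. I'll sonicate spare chips from both groups for 40, 80, 120 and 160 seconds in chilled bursts and inspect them microscopically. Every chip then gets the shortest time that disperses the tougher group, provided control viability holds.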